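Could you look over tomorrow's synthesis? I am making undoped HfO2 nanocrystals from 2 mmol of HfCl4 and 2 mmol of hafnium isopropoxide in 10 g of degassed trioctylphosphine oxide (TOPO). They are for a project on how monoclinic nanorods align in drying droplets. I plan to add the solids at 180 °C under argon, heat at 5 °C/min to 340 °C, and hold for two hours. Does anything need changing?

Go ahead as written. Gradual heating in TOPO is a problem when the goal is tetragonal hafnia, which calls for dropping the premixed solids into solvent already at 340–390 °C. Your project needs monoclinic rods, and those are what the ramp produces. Adding the powder hot would give you rounded dots of the wrong phase. Run your program in the hood, cool to about 80 °C after the hold, and wash with acetone. Then confirm the phase by diffraction and measure the rods by TEM before starting the droplet work.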